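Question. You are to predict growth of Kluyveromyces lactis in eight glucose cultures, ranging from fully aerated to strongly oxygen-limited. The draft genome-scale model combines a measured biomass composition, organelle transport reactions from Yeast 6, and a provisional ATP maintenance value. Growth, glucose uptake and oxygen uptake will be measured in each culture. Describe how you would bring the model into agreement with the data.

Model answer. The series changes which resource is limiting, and the network includes borrowed reactions. Maximization recruits any reaction that eases the current limit, so a false one can be harmless in one regime and inflate predictions in another.

In Yeast 6 and 7, a loop through unsupported mitochondrial aspartate transport (r_1117) does this at high glucose-to-oxygen ratios, even with both uptakes constrained. The draft may share the fault. If so, fitting maintenance first would depress sound predictions to compensate for unsound ones.

I would constrain both uptakes, locate that reaction by its equation, and compare predictions with its bounds open and at (0, 0), sparing the aspartate-glutamate exchanger. A drop mainly at high ratios would support the suspicion. For any remaining excess, I would minimize total flux at optimal growth in the worst condition and block unsupported reactions in surviving loops singly, rerunning all eight cultures each time. Maintenance would be fitted last.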